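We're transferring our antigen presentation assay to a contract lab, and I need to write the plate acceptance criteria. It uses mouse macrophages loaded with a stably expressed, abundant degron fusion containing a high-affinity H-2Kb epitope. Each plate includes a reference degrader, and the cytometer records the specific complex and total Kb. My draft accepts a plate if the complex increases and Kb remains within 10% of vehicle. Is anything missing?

Remove the Kb limit, since it could reject plates precisely when the degrader works well. Surface class I appears to be limited by peptide, so a burst of one strong epitope can add Kb molecules. Instead, require stable H-2Db in expressing cells and stable Kb and Db in degrader-treated parental cells, setting tolerances from vehicle replicates. Score the complex after subtracting stained parental background, without dividing by Kb. Record Kb separately, but don't require a rise either. No general effect size is established, so characterize it in your own pilot plates.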